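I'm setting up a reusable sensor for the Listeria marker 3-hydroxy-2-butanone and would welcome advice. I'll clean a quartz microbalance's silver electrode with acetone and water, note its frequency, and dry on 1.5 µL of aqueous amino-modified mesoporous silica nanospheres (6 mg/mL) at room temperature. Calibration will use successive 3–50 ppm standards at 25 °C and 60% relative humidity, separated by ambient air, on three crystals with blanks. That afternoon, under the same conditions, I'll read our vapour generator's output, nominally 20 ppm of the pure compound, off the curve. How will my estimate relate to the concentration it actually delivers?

Your estimate should match the concentration the generator actually delivers, within the uncertainty of your standards and calibration fit. You are measuring the same pure compound on the same crystals, at the same temperature and humidity, and 20 ppm lies comfortably inside your 3–50 ppm range.

With a reusable coating, it is natural to ask whether sensitivity could drift between calibration and measurement. For that to matter, the film would have to degrade, or keep a substantial share of its sites occupied, within a few hours. Ageing of amino-modified silica under such mild conditions is generally a matter of weeks or months. Uptake of this volatile compound should be mainly through reversible hydrogen bonding, and although ketones can react with amines, brief exposures at ppm levels in humid air are unlikely to consume enough sites to matter. Your air intervals allow desorption, and you will see the frequency return towards baseline as you work. I would not expect drift to change a reading taken that afternoon.

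The coating does adsorb water, but the standards and generator output are both at 60% relative humidity, so that contribution is shared and your blanks account for it. Each crystal carries about 9 µg of silica, and differences in how the drops dry will give somewhat different sensitivities. These are taken care of by reading each crystal against its own curve.

Let the baseline settle, take the generator's plateau shift just as you did for the standards, subtract the blank, and convert it to concentration. Report the mean of the three estimates with an uncertainty that includes the calibration. If it differs from 20 ppm by clearly more than that, the reasonable reading is that the generator is delivering something other than its nominal concentration.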